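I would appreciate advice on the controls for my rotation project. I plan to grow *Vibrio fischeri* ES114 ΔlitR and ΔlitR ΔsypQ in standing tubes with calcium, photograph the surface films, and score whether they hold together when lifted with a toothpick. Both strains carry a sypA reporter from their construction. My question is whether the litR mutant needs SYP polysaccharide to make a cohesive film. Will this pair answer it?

Yes, go ahead with that pair. A sypQ deletion causes trouble when it is put into both strains to ease handling and their reporter ratio is then used to describe intact cells. In static ES114 cultures with calcium, LitR loss roughly doubles the sypA signal in the deleted background but scarcely moves it in the intact one.

You are asking whether a film needs the polysaccharide. The deletion is therefore your experimental variable, and no promoter measurement is being carried between backgrounds. The reporter plays no part in your answer.

Start several independent cultures of each strain at the same density, using one batch of medium. Incubate them together undisturbed, check that both grow, and photograph them at the same time. Apply the toothpick test in the same way to every tube. Record film presence separately from cohesion, because cells lacking sypQ can still form a surface film.

If the ΔlitR film holds together and the double mutant's film consistently falls apart, conclude that cohesion requires SYP under these conditions.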